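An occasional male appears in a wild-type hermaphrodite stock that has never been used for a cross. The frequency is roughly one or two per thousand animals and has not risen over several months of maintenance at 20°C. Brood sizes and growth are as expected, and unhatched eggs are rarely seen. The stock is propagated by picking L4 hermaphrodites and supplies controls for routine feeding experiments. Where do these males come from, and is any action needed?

These are normal spontaneous males, and no action is needed. Wild-type C. elegans hermaphrodites produce about 0.1 to 0.2% males by self-fertilization at 20°C, which matches what you see.

Hermaphrodites have two X chromosomes and males have one. Occasionally the X chromosomes fail to separate properly during meiosis, giving a sperm or oocyte with no X. When that gamete joins a normal one, the resulting XO embryo develops as a male, with no cross or contamination involved.

The stable frequency, normal broods and scarcity of dead eggs all indicate a healthy stock. Mutants with a high incidence of males, the Him phenotype, typically give a few percent to over 30%, and those that also missegregate autosomes leave many unhatched eggs.

Keep picking L4 hermaphrodites, because they have not yet mated and so the males cannot build up. Chunking or transferring adults can occasionally carry over a mated animal, whose cross progeny will be half male. For feeding experiments, just leave any males out when selecting animals, ideally at L4, when hermaphrodites show a pale crescent at the developing vulva and males have a swollen tail. The stock remains suitable as a control, and the usual practice of keeping frozen aliquots and thawing one every few months will limit genetic drift.

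It would only be worth investigating if males stayed above roughly 1% among the progeny of unmated hermaphrodites. In that case, check the incubator, since heat increases X chromosome loss, and return to a frozen stock if the temperature is correct. A single plate with many males usually just reflects a chance mating and clears with the next round of L4 picking.

If you expect to do crosses, these males are handy. Put any you find with two or three L4 hermaphrodites on a small spot of bacteria, then maintain a separate male stock with about three males per hermaphrodite each generation.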